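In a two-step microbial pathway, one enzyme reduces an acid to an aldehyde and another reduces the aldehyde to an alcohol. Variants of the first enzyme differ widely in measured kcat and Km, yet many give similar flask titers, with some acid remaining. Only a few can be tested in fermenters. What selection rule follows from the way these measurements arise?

At acid concentration S, aldehyde forms at v = kcat × S/(Km + S). Call the downstream capacity C. In flasks, low flux can keep v below C for every variant. In fermenters, fast variants may exceed C, so aldehyde damages cells or reverts to acid. Leftover acid therefore cannot distinguish too slow from too fast.

Since C is unknown, spread the runs across calculated v. Test wild type, the best flask producer, one filling the largest gap, and especially the slowest variant retaining normal flask growth and titer. Experimental support is sparse, so replicate any win.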